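To a microscopist, a falling correlation between two labelled proteins naturally suggests that they are parting company. In super-resolution images, however, a scarce protein yields only faint, scattered dots. That randomness probably drags the correlation toward zero, so a protein may seem to leave when it has merely dwindled.

An ecologist may place similar trust in a map that gives most weight to species with small ranges. Yet species known from one specimen receive tiny ranges through lack of records, and their collecting sites light up as centres of rarity. In each case, how well something is captured leaks into a statement about what it is like.

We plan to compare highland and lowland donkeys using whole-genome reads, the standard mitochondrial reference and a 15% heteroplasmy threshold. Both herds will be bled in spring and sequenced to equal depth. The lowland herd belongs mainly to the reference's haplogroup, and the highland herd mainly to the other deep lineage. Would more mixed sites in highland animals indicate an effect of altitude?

One group fits the measuring template less well, and fit can leak into the result. Divergence from the reference stands where protein scarcity and thin collecting stood, although the mechanisms differ. Its direction is known from donkeys themselves: the distant lineage gains mixed calls, even with high depth and strict mapping quality. A highland excess is therefore expected without any effect of altitude.

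Nothing about altitude follows until the inflation from the mismatched reference is removed. Remap each animal, whatever its herd, to a complete sequence near the root of its own haplogroup, keeping settings identical and excluding nobody beforehand. Recount and compare the herds again. A vanishing gap points to an artefact, while a surviving one still needs checking for nuclear copies and contamination.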